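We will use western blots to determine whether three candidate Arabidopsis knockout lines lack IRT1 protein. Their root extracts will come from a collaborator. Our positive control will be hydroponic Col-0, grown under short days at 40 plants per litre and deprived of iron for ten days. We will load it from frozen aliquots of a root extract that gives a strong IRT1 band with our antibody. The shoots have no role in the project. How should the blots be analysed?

Suitability of the control. Planting density matters when an experiment needs iron-starved leaves to turn yellow, since Col-0 stays greener when many plants share the solution. Here the control only has to supply detectable IRT1, and this very extract does so. Leaf colour enters no part of the analysis, so we will use the aliquots as they are.

Procedure. We will load equal amounts of total root protein from each candidate and from its matched wild type, both starved of iron, and include the positive control on every gel. After transfer, we will record a total protein stain, probe for IRT1 and image the membrane without saturating the bands. The positive control shows that detection worked, while the matched wild type shows what to expect under the candidates' growth conditions.

Decision rule. A blot will be scored when both of those lanes show the expected band. A candidate with normal loading and no such band across its biological replicates will be reported as lacking detectable IRT1.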